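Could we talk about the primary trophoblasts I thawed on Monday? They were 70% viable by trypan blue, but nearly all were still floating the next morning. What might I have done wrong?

Possibly nothing. My best bet is that the cells were damaged before or during freezing. Trypan blue straight after thawing misses cells that will die overnight, so 70% can be flattering. I'd consider these causes in order:

1. The batch was poor. Ask whether it attached when fresh and whether other vials have worked. Future batches should be frozen promptly in 90% serum with 10% DMSO, cooled at 1°C per minute and moved to nitrogen the next day.

2. The surface or medium didn't suit them. Use collagen or fibronectin at about 10 µg/ml and medium with 10% FBS.

3. The thaw was rough. Warm at 37°C until a sliver of ice remains, add ten volumes of medium dropwise, spin at 200 to 300 g for five minutes and resuspend gently.

4. They were too sparse. Seed 200,000 to 300,000 live cells per cm², since they won't multiply in ordinary medium.

If you still have the floaters, repeat the trypan blue and move any live ones onto fibronectin. Otherwise, thaw one vial and split it between your usual surface and fibronectin, ideally beside a batch known to work, and leave them undisturbed overnight.

Rescue by fibronectin points to the surface, while both batches failing points to your thaw or medium. If only yours fails, replace it or use freshly isolated cells.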